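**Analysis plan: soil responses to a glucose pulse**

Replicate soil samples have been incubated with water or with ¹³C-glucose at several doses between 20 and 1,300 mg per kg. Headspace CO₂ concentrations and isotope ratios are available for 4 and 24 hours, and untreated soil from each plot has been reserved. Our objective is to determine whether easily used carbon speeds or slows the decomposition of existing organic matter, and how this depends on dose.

**Outcomes.** We will judge decomposition from native respiration and gross nitrogen mineralisation jointly. Respiration alone could give the wrong sign, since organisms fuelled by glucose may release less soil carbon while degrading more organic matter for nitrogen.

**Additional measurements.** We will rerun the gas jars beside moisture-matched extraction jars for every treatment. These will receive 99 atom% ¹⁵NH₄Cl at 3 mg N per kg, kept low to avoid damping the response. KCl extracts at 0, 4 and 24 hours will provide ammonium-N (M) and its ¹⁵N atom% excess (E). A top-dose pilot will check that ammonium stays measurable.

**Calculations.** With A denoting atom% ¹³C, native CO₂ equals total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control). Gross mineralisation over time t equals [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ). We will compare intervals to check rate constancy.

**Interpretation.** Each response will be expressed as amended minus control. Agreement will support faster or slower decomposition. Lower respiration with higher mineralisation will be classed as decoupling, with no claim of slowing. Neither outcome will be extrapolated to long-term storage.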